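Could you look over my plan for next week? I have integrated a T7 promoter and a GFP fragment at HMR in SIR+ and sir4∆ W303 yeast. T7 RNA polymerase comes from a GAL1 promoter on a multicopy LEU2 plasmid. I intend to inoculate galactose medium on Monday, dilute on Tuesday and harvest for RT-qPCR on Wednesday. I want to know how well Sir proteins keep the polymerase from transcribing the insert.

Change the growth schedule first. Silenced chromatin initially resists T7 polymerase but leaks with continued exposure, so by Wednesday a block of around a hundredfold or more could read as only two- or threefold.

Keep galactose out of your plates and starters. Grow three starters per strain at 30°C in leucine-free medium with 2% raffinose, since glucose would delay induction. Dilute to OD600 0.15, grow to 0.7 and save an uninduced sample. Add warm galactose to 2%, then freeze RNA and protein pellets at 0.5, 1, 2, 4 and 8 hours, diluting with warm galactose medium to hold the density steady.

Make random-primed cDNA from total RNA. At each time, divide GFP/control RNA in sir4∆ by GFP/control RNA in SIR+. Two hours should suit your main comparison, but confirm that the mutant is strongly on while SIR+ has barely moved. Blot for polymerase to exclude unequal induction, and include empty-vector strains to measure background transcription. Whenever you quote the ratio, give the induction time too.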